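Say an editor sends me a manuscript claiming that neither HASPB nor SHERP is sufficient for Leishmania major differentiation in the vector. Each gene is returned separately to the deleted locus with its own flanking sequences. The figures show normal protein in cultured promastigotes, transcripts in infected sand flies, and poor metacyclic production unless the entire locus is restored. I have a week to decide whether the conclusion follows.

Where would I see protein in the fly? None of those figures shows it, and these add-backs can lack detectable protein there despite reassuring blots and RNA.

I'll request gut smears from both single-gene lines, stained alongside wild type, the deletion and the intact-locus line, with stages identified. Normal staining without rescue would support the claim. Blank cells with few metacyclics would not, since the parasites might stall for want of protein or lack protein through stalling. In that event, or if staining is impossible, I'll ask for "did not rescue," with sufficiency left open.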